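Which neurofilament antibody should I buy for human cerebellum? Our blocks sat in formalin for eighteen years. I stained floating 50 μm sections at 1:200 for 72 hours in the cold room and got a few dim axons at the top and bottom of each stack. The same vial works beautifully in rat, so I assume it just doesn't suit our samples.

In brain fixed for years, usable antibodies can still be faint and superficial after 72 hours. Replenishing often rescues them without retrieval or clearing, so keep your vial. Put new sections in buffered saline under ultraviolet light for 18–24 hours to lower autofluorescence. Stain as before, then swap in fresh 1:200 primary for another 72 hours. For 100 μm sections, use three primary and two secondary rounds. Support is mostly qualitative, so check that axons appear throughout the stack. Shop for another antibody only if three rounds fail.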